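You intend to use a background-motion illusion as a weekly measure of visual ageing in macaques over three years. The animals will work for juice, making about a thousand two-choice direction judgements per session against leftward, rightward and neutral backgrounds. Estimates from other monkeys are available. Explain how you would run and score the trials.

Repeated testing with incentives lets subjects learn whatever the scoring favours. If it treats their bias as error, they come to offset the bias.

Rewarding physical direction would therefore produce a decline that could be mistaken for ageing. Paying ambiguous trials randomly, always or never would also do so, since errors on the remainder stay lopsided.

Scoring should instead follow perception. Train to unbiased neutral performance, then interleave the backgrounds. Fit them jointly with a shared decision bias and individual perceptual shifts, setting the neutral shift to zero. Take initial priors from the other monkeys and refit between sessions, allowing for daily variation. Begin each session at the prior means, and update every trial once all conditions have appeared. Reward "right" above the context's posterior mean shift and "left" below it, so that a mere side preference still loses juice.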